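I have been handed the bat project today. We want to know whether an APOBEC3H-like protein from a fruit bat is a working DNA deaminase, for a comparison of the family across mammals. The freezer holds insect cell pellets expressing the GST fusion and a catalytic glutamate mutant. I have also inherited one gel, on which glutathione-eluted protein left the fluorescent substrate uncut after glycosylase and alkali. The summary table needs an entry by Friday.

Writing "inactive" now would turn a result about one tube into a claim about the bat's enzyme. Human APOBEC3H haplotype I, made with this tag in these cells, can work on resin yet show nothing once released. That evidence covers only one construct, so I cannot assume the bat protein behaves likewise, but the precaution is cheap.

I will thaw new pellets and test the beads as soon as they are washed. Simply eluting faster or adding RNase might not help, since nobody knows what causes the loss.

Each tube gets 18 µL of 50% slurry in assay buffer plus 2 µL of 1 µM substrate, with gentle mixing for two hours at 37°C. I will elute part of the batch and run the same amount of protein beside it. After cleavage and electrophoresis, I will divide product by product plus uncut DNA, with background removed.

I also need mutant beads, a tube without glycosylase, and a uracil oligonucleotide on beads to check recovery. If only the bound wild type works, I will enter "active" and suspect elution. If neither form works, I will enter "not detected under these conditions".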